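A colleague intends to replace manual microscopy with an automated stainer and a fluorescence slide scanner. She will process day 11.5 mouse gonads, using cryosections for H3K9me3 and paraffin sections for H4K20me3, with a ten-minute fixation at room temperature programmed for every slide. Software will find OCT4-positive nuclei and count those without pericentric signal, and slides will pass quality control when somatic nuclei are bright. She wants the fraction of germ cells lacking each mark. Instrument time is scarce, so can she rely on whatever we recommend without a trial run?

The fixation program needs changing. With routine preparation, both marks fade or vanish from day 11.5 germ cells even though they are still present at reduced levels. Somatic nuclei stain normally, so her quality check would pass slides full of false negatives.

She should fix the dissected tissue for three hours in ice-cold 4% paraformaldehyde. Her embedding choices can stay, with heat retrieval in citrate for the paraffin sections, although retrieval alone will not solve this. The essential change comes after the embedding medium is removed: she should post-fix on the slide for 30 minutes at 37 °C.

Neighbouring sections should get the original short step, the same OCT4 co-stain and identical scanner settings. Pericentric signal that appears only after extended fixation shows that its absence was an artefact. Small, faint DAPI foci must not count as loss, because germ cell foci look like that even when marked.

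She should confirm differences in nuclear spreads, which are more consistent and can reveal targets that extra fixation misses. To make them, she dissociates fresh tissue and dries the cells gradually on slides covered with fixative containing Triton X-100. She then compares mean intensities in the DAPI-dense regions of germ and somatic nuclei.

As for skipping a trial, she can rely on the extended step preserving both marks at this stage, and on somatic brightness being an inadequate control. The time and temperature are a working combination rather than an optimum, so she should keep both. What she cannot assume is that her stainer holds slides at 37 °C, or that her software detects weaker foci. Those need checking on a pair of slides, with the images inspected by eye.

I would approve the full run after that check. A mark revealed by either extended fixation or spreads should be reported as present, and as reduced if the measurements agree.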